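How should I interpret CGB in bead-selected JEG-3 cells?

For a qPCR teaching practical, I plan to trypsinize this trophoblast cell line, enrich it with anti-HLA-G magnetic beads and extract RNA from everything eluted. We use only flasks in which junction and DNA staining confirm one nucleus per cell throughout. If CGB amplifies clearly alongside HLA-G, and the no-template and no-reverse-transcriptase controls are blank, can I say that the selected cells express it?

Yes. That reading becomes doubtful when the beads are used on digested first-trimester villi, because multinucleated scraps of syncytiotrophoblast can be collected too and add their own CGB RNA. Your flasks are confirmed to hold only mononucleated cells, so there is no source of such scraps and no reason to separate anything by size. JEG-3 cells are also well known to make hCG. Extract the full eluate as planned, normalize to your usual reference genes, and report CGB as expressed by the selected population.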